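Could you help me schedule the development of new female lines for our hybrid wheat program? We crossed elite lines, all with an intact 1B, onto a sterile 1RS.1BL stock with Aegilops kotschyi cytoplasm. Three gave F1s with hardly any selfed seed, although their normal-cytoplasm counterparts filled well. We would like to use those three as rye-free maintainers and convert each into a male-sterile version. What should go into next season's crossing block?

Give next season to finding out whether these lines really lack a working Rf(multi). They may well have one. Near-sterile F1s of this kind can yield normally restored backcross progeny at the same gene dose, and fertile normal-cytoplasm counterparts do not exclude that. You could invest years in females that shed pollen.

1. Pollinate each F1 with your existing 1RS.1BL maintainer, so that any intact 1BS in the progeny comes from the elite line.
2. Genotype the seedlings and keep the half or so that are 1B + 1RS.1BL.
3. Grow them with a single-dose restorer, the sterile stock and wheat-cytoplasm checks. Record each plant's seeds per spikelet under bags.
4. If a family matches the single-dose check, at around 2, class its parent as a restorer and withdraw it from conversion.
5. Advance a line only if sterility holds through more backcrosses and with a second tester. Check sterility in its own background as conversion proceeds.

The evidence for recovery is limited, but it is the outcome I would budget for, so keep your current females going.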